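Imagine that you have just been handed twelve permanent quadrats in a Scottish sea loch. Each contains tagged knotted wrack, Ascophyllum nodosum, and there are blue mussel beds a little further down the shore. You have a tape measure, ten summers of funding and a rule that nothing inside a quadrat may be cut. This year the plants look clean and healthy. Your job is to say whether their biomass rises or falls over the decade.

Where do you put the tape? A calibration will tell you to bundle the shoots and go round the fattest part, because length times that circumference squared predicts weight beautifully.

Now picture year four, when young mussels have sewn the canopy together with byssus threads. Measure over them and you count shellfish as seaweed. Pull the shoots free and you snap your own study plants. And since settlement comes and goes, your graph shows booms and crashes that never happened. Nothing in the calibration warns you.

So choose for the worst year, starting today. Take the length, L, and the circumference, c, of all the shoots 2–3 cm above the holdfast, always at the same height and tension. Do likewise for about 200 plants outside the quadrats, then cut, clean and weigh those. Regress log mass on log(L × c), and correct for bias when you convert back.

You pay with more scatter, so lean on quadrat totals. The mussel effects have been observed but not quantified, so keep your own fouling notes.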